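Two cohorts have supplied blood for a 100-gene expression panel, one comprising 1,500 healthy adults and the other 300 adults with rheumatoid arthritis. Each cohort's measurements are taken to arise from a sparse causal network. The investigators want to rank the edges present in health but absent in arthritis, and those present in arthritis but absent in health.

The natural first move is to compare 300 people from each cohort. To see its cost, let p(n) be the chance of detecting a real edge from n observations, and q the small chance of reporting an absent one. Resampling frequencies roughly track these chances.

At full size, a healthy-only edge scores about p(1500) − q, while a shared edge scores p(1500) − p(300). Matching removes that spurious gap, but lowers the true score to p(300) − q. With modest effects, this loss usually dominates. Hence, bootstrap both cohorts at full size and rank by f(healthy) − f(arthritis), where f is the fraction of fits containing the edge. Some weak shared edges will still score highly.

An arthritis-only edge scores about p(300) − q under either scheme, so shrinking the healthy cohort costs no detection and tends to reduce what is subtracted. Hence, repeatedly draw 300 healthy adults without replacement and rank by f(arthritis, bootstrapped) − f(healthy, subsampled). AUROC generally stays level or rises.

This argument is heuristic, so check both directions, including precision, on networks simulated at these sizes.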